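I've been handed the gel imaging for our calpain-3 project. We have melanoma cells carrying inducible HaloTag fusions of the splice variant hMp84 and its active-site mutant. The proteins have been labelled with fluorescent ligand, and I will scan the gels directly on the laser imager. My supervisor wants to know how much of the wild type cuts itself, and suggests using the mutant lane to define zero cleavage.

I should measure cleavage in both lanes, dividing fragment fluorescence by fragment plus full-length fluorescence. Only the wild type's excess can be credited to its activity, since the mutation leaves other proteases free to cut. Unlike muscle calpain-3, hMp84 in melanoma tends to give substantial full-length protein and similar fragments in either form, though essentially only the wild type hurts cells. Calling the mutant uncleaved would hide that. The evidence is thin and our tag could matter, so I'll check our own lanes and assay substrate cleavage independently.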